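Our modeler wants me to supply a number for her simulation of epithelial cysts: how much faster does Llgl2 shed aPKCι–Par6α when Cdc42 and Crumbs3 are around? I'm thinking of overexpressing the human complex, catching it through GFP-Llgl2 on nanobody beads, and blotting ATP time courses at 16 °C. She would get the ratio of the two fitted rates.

The denominator worries me. On freshly washed beads, ATP alone drives off roughly four fifths of the kinase in a few minutes, so I could end up telling her the regulators hardly matter. After ADP loading, they matter a great deal. I suspect that purification empties the nucleotide site and removes the slow step they act on, although plain inhibition by ADP, with separate loosening by the regulators, would also fit.

I'll begin with 10 μM ADP and 10 mM MgCl₂ on the beads. Both series then receive 100 μM ATP, and one also gets 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 tail peptide. Samples at 0, 1, 2.5, 5, 10 and 15 minutes should cover full regulated release. If the ATP-only curve barely falls, I'll give the ratio as a lower bound.

I can't promise the same behavior on membranes at body temperature. I'll send her the preloaded ratio, state its conditions, and ask her to vary it in the simulation.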